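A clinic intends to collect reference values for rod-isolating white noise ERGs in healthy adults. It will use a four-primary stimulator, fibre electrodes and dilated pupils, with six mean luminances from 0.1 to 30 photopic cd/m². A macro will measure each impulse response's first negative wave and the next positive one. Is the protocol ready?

One template is being applied across very different operating conditions. Should the response turn over along the way, the template will attach familiar labels to the wrong waves. The macro could thus write false rod values into the brighter reference ranges.

There is reason to suspect this. In mice expressing human L-opsin, rod-isolating stimuli at about 2.5 to 10 cd/m² can yield an inverted cone-like response of almost full cone size. The cause is uncertain and reports conflict, so neither the effect nor its range can be assumed in people.

The clinic should first record duplicate rod-isolating and cone-isolating responses, plus noise, at every level in a few volunteers. Any such reversal should show as a match to the negated cone trace. Polarity should be classified before the macro runs, and inverted levels documented apart from the rod amplitude and latency norms.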